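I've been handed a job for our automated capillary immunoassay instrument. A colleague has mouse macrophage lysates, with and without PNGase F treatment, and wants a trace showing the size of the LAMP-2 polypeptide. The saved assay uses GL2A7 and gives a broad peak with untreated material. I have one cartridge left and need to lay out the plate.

First I need an antibody proven on deglycosylated mouse LAMP-2, perhaps one against the cytoplasmic tail of the right isoform. GL2A7 can lose its western signal after PNGase F, and capillary detection also depends on binding, so I should expect a flat trace where my colleague wants a smaller peak. That would give us no size at all. Experience with this clone is sparse and mixed, so I'll check by running mock and digested samples with both antibodies. I'll take the size from the validated one.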